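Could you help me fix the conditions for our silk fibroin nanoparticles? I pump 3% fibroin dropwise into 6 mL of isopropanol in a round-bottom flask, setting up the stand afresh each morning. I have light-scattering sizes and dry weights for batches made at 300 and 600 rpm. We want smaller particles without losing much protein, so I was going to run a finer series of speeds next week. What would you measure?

Make the distance from needle to liquid a second variable. With adequate stirring, letting drops fall a few centimetres can cut mixing time by a factor of roughly five to eight, whereas twice the rpm buys about three to five. Rebuilding your stand could therefore change mixing as much as going from 300 to 600 rpm. At low speed the fall may not help at all, so you cannot optimise the two separately.

First, lay out nine conditions: 0, 1.5 and 3.5 cm above the surface, each at 200, 400 and 800 rpm. Clamp the needle and check the gap before every run.

Second, put your usual flask and bar in a backlit, flat-walled water bath to suppress reflections. Add 6 mL of acidified methyl red and thymol blue in a solvent close to your own. Deliver a single drop carrying equivalent base and record at 240 frames per second. Collect at least four recordings per condition.

Third, choose one image region and compute the standard deviation of its normalised green intensity frame by frame. Take the mean of the final ten frames as fully mixed, and time the 95% approach to it. Leave conditions unranked where their difference is lost in replicate scatter.

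Fourth, prepare silk at slow, intermediate and fast mixing conditions. Hold needle wall shear rate constant at 32Q/(πd³), with Q the flow rate and d the bore diameter, since shear can start fibroin assembling inside the needle.

Finally, choose on size, polydispersity and yield together. A raised feed may give smaller particles, but hard stirring on top of it can lose you more than half your yield. Moderate height and speed are a sensible first candidate.

Treat my figures as guides. They reflect single drops in one geometry and a surrogate liquid, so confirm your choice with full-length feeds.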